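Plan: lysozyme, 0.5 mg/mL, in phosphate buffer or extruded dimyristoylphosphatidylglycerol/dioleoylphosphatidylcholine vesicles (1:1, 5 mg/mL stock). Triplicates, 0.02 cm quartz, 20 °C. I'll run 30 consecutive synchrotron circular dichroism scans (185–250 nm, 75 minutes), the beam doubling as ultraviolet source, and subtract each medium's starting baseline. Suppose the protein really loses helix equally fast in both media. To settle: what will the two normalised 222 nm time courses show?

Let's size the signal first. Lysozyme at 0.5 mg/mL in a 0.02 cm cell gives roughly −9 millidegrees at 222 nm. For equal helix loss to look unequal, something else must change during the run by an appreciable fraction of that, say one millidegree.

Could the lipid baseline drift? Ultraviolet light can oxidise the oleoyl chains, and we subtract only the starting baseline. But even at the full stock concentration, the lipid's own circular dichroism at 222 nm should be only a few tenths of a millidegree. Oxidation affects a fraction of the chains, well away from the chiral glycerol centre, so the drift should be smaller still. The lipid might also screen the beam or alter the photochemistry, but we have already supposed that the true unfolding rates are equal.

Could clustering distort the signal? Cationic lysozyme can bridge anionic vesicles, causing scattering and absorption flattening. However, lipid is in large molar excess, the path is short, and these effects are much milder at 222 nm than near 190 nm. A constant proportional loss also cancels on normalisation. We would need large aggregates to grow or settle during the run, which should show up as changing absorbance or detector voltage.

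So we should expect the two normalised time courses to decline together and overlap within noise, with similar apparent rates. Any differences between the media should be most visible at the noisy short-wavelength end of the spectra, leaving the 222 nm comparison intact.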